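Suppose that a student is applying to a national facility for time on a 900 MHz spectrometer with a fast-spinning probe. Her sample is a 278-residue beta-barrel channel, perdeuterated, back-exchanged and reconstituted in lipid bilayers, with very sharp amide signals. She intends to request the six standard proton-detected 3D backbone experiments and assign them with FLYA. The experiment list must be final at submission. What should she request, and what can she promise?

The proposal should request eight spectra. For a barrel of this size, the standard six should be expected to give confident automated assignments for only about a quarter of the sequence, even when resolution is excellent. That would be some 70 residues.

The two additions should form a complete pair. One choice is the 4D experiments (H)COCANH and (H)(CO)CACONH. The other is the nitrogen-linking 3D experiments (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. Either roughly doubles coverage, which here means about 140 residues. These fractions come from experience with one protein, so she should present them as planning estimates that her own FLYA runs will test.

Returns fall sharply after the first pair, with further spectra adding only another 5–10% of the sequence. Reaching roughly two thirds calls for about a dozen spectra together with manual extension.

She should therefore request the six experiments plus one pair, allow analysis time to verify the output against the spectra, and state a target of about half the backbone.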